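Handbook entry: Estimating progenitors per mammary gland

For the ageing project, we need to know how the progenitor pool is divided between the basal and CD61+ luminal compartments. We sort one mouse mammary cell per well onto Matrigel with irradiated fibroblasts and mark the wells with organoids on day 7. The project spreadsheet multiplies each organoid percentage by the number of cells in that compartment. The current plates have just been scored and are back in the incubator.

Replate before filling in the spreadsheet. Luminal clones are often too small to see, so organoid counts can roughly halve the luminal total while barely affecting the basal one.

1. Harvest every well separately, including those that look empty, because they hold the missing progenitors.
2. Use 5 mg/ml dispase for 60–90 minutes at 37°C to release the cells. Dissociate with 0.25% trypsin/EDTA for 3–4 minutes and pipetting.
3. Plate on plastic with irradiated fibroblasts in mammary colony medium containing serum and EGF. Use 5% oxygen and 10 µM Y-27632, or basal colonies will be underdetected.
4. Plate small or invisible clones whole to avoid losing positives. Dilute large ones so that colonies stay countable.
5. Count epithelial colonies after 6–7 days. Multiply compartment size by the proportion of original wells yielding any.
6. Report output per clone (colonies divided by fraction plated) separately, because more productive progenitors need not be more numerous.

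Culture can activate latent potential, so totals meant to describe pre-existing activity also need colony assays of freshly sorted cells.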